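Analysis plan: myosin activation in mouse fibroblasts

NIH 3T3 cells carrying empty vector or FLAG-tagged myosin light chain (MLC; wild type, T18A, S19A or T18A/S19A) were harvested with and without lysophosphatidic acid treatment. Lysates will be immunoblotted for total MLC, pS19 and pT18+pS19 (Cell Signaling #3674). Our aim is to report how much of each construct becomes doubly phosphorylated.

Assign phosphate numbers by Phos-tag mobility before interpreting the #3674 signal. On blots, this antibody also binds S19A phosphorylated at T18 alone, so following its label would credit that mutant with a phosphate it cannot carry. We expect #3674 bands for wild type and S19A, pS19 bands for wild type and T18A, and neither for T18A/S19A.

1. Run all lysates on 10% gels with 30 μM Phos-tag and 60 μM MnCl2.
2. Before blotting, soak gels in transfer buffer for 30 minutes with 2 mM EDTA, then 15 minutes without.
3. Probe parallel membranes with the three antibodies, identifying endogenous MLC from the vector lane.
4. Confirm that the S19A signal aligns with singly phosphorylated FLAG-tagged wild type, the middle of its three bands.
5. On the total-MLC membrane, divide the two-phosphate density by the sum of all three forms.

Apparent specificity in native lysates or immunofluorescence will not substitute for these checks. The expected pattern comes from porcine endothelium, and our S19A band could be faint or missing if the responding kinases phosphorylate T18 poorly.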